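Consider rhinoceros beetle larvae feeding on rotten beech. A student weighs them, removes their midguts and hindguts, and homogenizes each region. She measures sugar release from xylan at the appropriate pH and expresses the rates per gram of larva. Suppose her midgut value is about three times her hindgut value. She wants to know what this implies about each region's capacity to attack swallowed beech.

A homogenate's activity is T = L + W, where L comes from the lumen and W from the wall. Wood stays in the lumen, enclosed in the midgut by the peritrophic membrane, so L is the relevant quantity. Wall enzymes probably act on soluble fragments.

Define the luminal share as f = L/T. For midgut m and hindgut h, it follows that:

Lm/Lh = (Tm/Th) × (fm/fh).

Her threefold ratio therefore holds for the lumen only if the shares match. It reverses if the midgut's share is less than a third of the hindgut's. That is plausible, because the midgut share can be as low as about a fifth while hindgut activity is mostly luminal. Body mass cancels, so normalization cannot help.

The shares are poorly known across species, and T cannot reveal them. She must open fresh segments and the membrane, rinse out all contents without scraping, and disrupt contents and walls separately. She then assays each supernatant and a detergent extract of each pellet, calculating:

Activity per gram = (µmol sugar/min) × (extract volume/assayed volume)/body mass.

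Adding the two extracts gives L for contents and W for walls. She compares Lm with Lh, summed across hindgut compartments, to rank capacity. Actual digestion also depends on retention time.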